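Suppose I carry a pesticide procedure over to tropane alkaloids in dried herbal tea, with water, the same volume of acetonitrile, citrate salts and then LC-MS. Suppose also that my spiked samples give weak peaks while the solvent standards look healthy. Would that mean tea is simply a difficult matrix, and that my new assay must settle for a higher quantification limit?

I couldn't conclude that while water is in the recipe. For these spikes in tea, wet citrate extraction produces less signal than straight acetonitrile, so some of the weakness may be avoidable. Shaking for half an hour won't cure it.

I'll make dry extraction my default and compare raw areas against wetted portions, changing nothing else. Naturally contaminated leaves belong in that test too, because a pipetted standard never has to escape plant tissue. Water goes back into my method only if those results earn it a place.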